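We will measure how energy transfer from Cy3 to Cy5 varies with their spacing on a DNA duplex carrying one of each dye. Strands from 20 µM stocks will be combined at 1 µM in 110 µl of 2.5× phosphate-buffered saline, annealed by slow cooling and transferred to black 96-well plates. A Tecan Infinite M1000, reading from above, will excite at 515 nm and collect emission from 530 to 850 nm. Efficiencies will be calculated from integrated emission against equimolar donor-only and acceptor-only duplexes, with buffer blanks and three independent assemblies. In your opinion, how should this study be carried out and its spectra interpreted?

Förster transfer quenches Cy3 emission near 565 nm and sensitises Cy5 emission near 670 nm, with efficiency following 1/[1 + (r/R₀)⁶] and R₀ roughly 5.4 nm. Reabsorption could mimic donor quenching, but at 1 µM in about 3 mm of liquid, absorbance is only a few hundredths across the excitation and main donor emission wavelengths. It is too small to alter the distance dependence.

The study can proceed as planned. Use 5.5 µl of each stock, choose spacings of roughly 8–30 base pairs, and keep gain, volume and read height constant. Subtract the buffer blank, remove directly excited Cy5 using the acceptor-only spectrum, and fit the donor-only shape to isolate Cy3. Calculate efficiency as one minus the ratio of integrated donor emission with and without acceptor, and report the mean and standard deviation across assemblies.

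Expect high transfer at 10 base pairs, about half near 15–16, and little by 30, with Cy5 sensitisation falling alongside it. Modest departures from a smooth curve are normal consequences of helical geometry, linkers and dye orientation.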